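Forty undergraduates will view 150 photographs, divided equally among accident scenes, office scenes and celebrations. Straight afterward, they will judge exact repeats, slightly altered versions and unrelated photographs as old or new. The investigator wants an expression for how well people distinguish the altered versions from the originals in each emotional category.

An altered photograph, or lure, can earn a "new" response by two routes. Let r be the probability that it brings its original to mind, and c the probability of then noticing the change. Ignoring guesses:

P(new | lure) = rc + (1 − r).

Only rc is discrimination. The remainder is retrieval failure. If repeats, or targets, are retrieved with probability t, subtracting their miss rate leaves rc + (t − r). The contamination therefore cancels only if lures cue memory as well as targets do.

Now offer "old," "similar" and "new," defined identically for everyone. Noticed changes move to "similar," while retrieval failures stay in "new." Since people sometimes guess "similar," use each category's unrelated photographs, or foils, as an approximate baseline:

Lure discrimination = P(similar | lure) − P(similar | foil).

Calculate this per participant and category, then run a repeated-measures comparison. Lowering r reduces rc while increasing 1 − r, so similar-based and new-based scores can rank emotional and neutral scenes oppositely.

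This model is simplified. Check whether targets often draw "similar," which would suggest that it expresses uncertainty.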